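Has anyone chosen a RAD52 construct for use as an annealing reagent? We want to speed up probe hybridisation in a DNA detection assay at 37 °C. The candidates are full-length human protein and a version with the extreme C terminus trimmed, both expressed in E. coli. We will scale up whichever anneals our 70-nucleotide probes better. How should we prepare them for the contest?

Best answer: You want to rank sequences, but you will be testing preparations of an oligomer. Whenever one sequence yields several architectures with unequal activities, the winner may simply be the tube with more of the good one, an advantage that purification could erase.

RAD52 can yield open rings alongside closed rings, which anneal less well and have roughly a tenth of the ssDNA affinity. Trimming the tail can tip the balance towards closed. You might reject the short version as inherently slow when its real drawback is a lower yield of open rings. Other people's preparations vary, some being entirely closed, so test yours.

Since SDS-PAGE, intact mass and CD miss the distinction, run both candidates on Resource S at pH 7.0, eluting with 0.2–0.6 M NaCl. Open rings come off ahead of closed ones, and EM class averages should confirm which is which. Collect them separately and compare the same form at equal ring concentrations, starting below one ring per strand. Score activity and open-ring yield separately, and rerun a stored sample to check stability before scaling up.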